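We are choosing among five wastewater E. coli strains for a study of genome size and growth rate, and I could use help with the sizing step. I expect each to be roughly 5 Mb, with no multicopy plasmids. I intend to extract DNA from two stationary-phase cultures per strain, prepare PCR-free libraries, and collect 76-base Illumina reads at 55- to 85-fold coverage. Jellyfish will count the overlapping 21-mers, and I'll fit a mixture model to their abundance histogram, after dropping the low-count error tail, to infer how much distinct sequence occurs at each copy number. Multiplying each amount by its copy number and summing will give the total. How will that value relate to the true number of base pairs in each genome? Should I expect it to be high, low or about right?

I start with what k-mer sizing was built for: fairly evenly sampled DNA from a single organism, in which abundance reflects copy number and errors are separable from real sequence. A clonal, haploid E. coli culture fits well. The property bacteria can lack is equal representation around the chromosome, because growing cells have extra DNA near the origin. Stationary-phase harvest largely removes that gradient, while PCR-free libraries and roughly 50% GC keep coverage even. Without multicopy plasmids, I see little that would be counted more often than it belongs in the genome.

Next I wonder whether choosing 21 sets the answer, since k determines what counts as repeated. But a 21-mer present at seven positions contributes one distinct sequence times seven copies. If a longer k made those positions distinguishable, they would contribute seven sequences times one copy. The partition changes while the total stays the same. There are also about four trillion possible 21-mers against five million positions, so chance matches are rare, and they are weighted correctly anyway.

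Could dropping the error tail discard real sequence? Each read gives 56 21-mers, so I expect about 40- to 63-fold k-mer coverage, somewhat less after errors. That is well clear of errors seen only a few times, and the loss should be well under 1%.

So I expect the value to be about right, roughly within a few percent of the true base-pair count, with no substantial bias in either direction. I would use canonical counting in Jellyfish (-C) and extend the fit far enough to include the rRNA operons and abundant insertion sequences. The total will include any single-copy plasmids. Differences of a few hundred kilobases between strains should be clear, whereas I would treat differences of a few tens of kilobases as near ties.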